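Capsaicin pretreatment is meant to reveal how much of a vessel's dilation depends on sensory nerves, by disabling them. I read that it also releases a peptide that suppresses nitric oxide production in the vessel lining, so the nerves get too much credit.

Similarly, C16 inhibits the kinase PKR and prevents stress granules, which are clumps of RNA and protein. But it also moves nuclear proteins into the cytoplasm, possibly keeping RNA soluble. Either drug can change the readout without its advertised target being responsible.

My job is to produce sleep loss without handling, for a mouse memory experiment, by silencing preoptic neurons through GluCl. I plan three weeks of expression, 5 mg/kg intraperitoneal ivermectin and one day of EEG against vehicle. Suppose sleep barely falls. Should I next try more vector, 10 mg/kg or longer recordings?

Doubling the dose would give my drug its own second route. The preoptic cells correspond to the nerves or PKR, and would be credited with something ivermectin does unaided: at 10 mg/kg it increases waking and cuts NREM and REM sleep without any functional channel. I could mistake that for successful silencing.

The window appears narrow, since 5 mg/kg can work while sparing control sleep and 2.5 leaves sleep unchanged even with both subunits. I'll stay at 5 and record four days, separating light and dark phases, because effects can start on day two. I'll check silencing by c-Fos that day, and count only sleep loss exceeding that in identically dosed β-only mice.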